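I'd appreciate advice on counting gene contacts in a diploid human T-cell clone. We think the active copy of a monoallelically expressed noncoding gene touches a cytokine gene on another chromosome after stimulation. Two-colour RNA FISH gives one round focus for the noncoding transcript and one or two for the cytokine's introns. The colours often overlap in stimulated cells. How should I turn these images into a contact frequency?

First establish that each RNA focus sits on its own gene by adding DNA FISH in the same nuclei. A transcript can pool elsewhere and still form one round focus, so your colours could overlap while the genes are far apart.

Test each transcript in resting and stimulated cells. Apply a biotinylated probe to undenatured, 3D-preserved samples and deposit tyramide to retain the signal. Run an RNase control and, if available, a transcript known to stay at its gene. Repermeabilize briefly, denature, and probe the locus in a separate colour.

Where confocal stacks show both alleles, compute the gap between the RNA centre and the nearest allele's centre as √(Δx² + Δy² + Δz²). Choose a cutoff suited to your resolution, perhaps 1 µm, and confirm that the control transcript meets it. Report all gaps and the proportion passing, listing cells with several foci separately.

If both RNAs reliably adjoin their genes, use them to select active alleles, then count contacts between the DNA signals. If either often strays, stop using it to select alleles. For now, your images support only a frequency of RNA overlap.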